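A mouse geneticist would naturally assume that a drug-triggered cell label stays off without the drug. Yet pregnancy can produce labelled mammary cells in untreated animals, probably through a leaky promoter, making one cell type appear to have become another.

A biochemist might equally expect that removing one of an iron-sulfur cluster's three anchors kills an enzyme. Much activity can survive once the cluster is chemically rebuilt, probably because abundant ingredients fill the impaired site. Neither supposed zero is really zero.

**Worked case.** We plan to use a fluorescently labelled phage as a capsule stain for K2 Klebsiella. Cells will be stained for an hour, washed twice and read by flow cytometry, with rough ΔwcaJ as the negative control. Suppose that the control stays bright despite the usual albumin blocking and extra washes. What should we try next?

Like the untreated mouse and the altered enzyme, this control may retain what it supposedly lacks. An hour's staining could load residual capsule with phage, and we would discard a specific stain as nonspecific.

Rough mutants, even ΔwcaJ, sometimes keep large polysaccharide and adsorb most phage in that time, while others bind almost none. The connection is unproven and results differ between labs, so examine the control next. Compare it with a different capsule mutant for staining and adsorption at 10 and 60 minutes. Run polysaccharide from about 10⁹ CFU of each on an alcian blue gel. If brightness follows material above 250 kDa, confirm its identity with capsule antiserum, and adopt a control that lacks it.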